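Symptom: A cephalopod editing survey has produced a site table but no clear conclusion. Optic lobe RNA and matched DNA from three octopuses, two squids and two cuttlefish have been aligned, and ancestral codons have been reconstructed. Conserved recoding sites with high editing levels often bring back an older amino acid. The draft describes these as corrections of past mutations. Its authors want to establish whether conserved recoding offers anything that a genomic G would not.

Likely cause: The draft treats past tolerance of G as present preference for it. Adaptive editing needs both residues to be tolerated, so it also predicts strong restorative editing. The explanations differ in how often sites become genomic G, which compensation predicts at the neutral rate or faster.

Remedy: Retain sites of every ancestry and analyse each ancestor-to-descendant path separately.

1. Hide the tested descendant when calling ancestral editing and filtering for conservation. Otherwise, you lose the very substitutions you need. Require editing in two other species, including a descendant of that ancestor, and take their mean level.

2. Tally strong sites (over 10%) as N nonsynonymous and S synonymous. Tally weak sites (under 5%) as Nw and Sw.

3. Calculate the ceiling on A-preferring strong sites, NA = S × Nw/Sw, and the floor on G-preferring ones, NG = N − NA. This assumes that weak sites prefer A and that stronger unwanted editing is removed at least as efficiently.

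4. Obtain nonsynonymous and synonymous A-to-G rates, RN and RS, from ancestral adenosines that two other species retain.

5. Set the substitutions observed at strong recoding sites against the minimum, NA × RN + NG × RS.

6. Simulate many totals, sampling each editing and substitution rate normally with its binomial variance, then sampling NA and both substitution counts from Poisson distributions. The proportion at or below your count is P.

7. To estimate the adaptive fraction, withdraw a never-substituting portion of N until the simulated median equals your count.

Verification: Labs disagree, for unresolved reasons, on whether ancient coleoid recoding sites become G less or more often than synonymous edited sites. Change your species set and ancestral calling rule one at a time, then try other trees and cutoffs. Edited genes may evolve slowly, so remeasure background rates within them, more than 200 bases from recoding sites.

Overlapping paths are not independent, and short branches have little power. A robust shortfall supports adaptation among shared, strong sites collectively, without showing which ones are adaptive.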